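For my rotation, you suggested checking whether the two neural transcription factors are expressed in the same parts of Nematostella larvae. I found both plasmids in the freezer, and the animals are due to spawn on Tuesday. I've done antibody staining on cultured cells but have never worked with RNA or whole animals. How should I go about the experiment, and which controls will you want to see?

I'd do a two-colour fluorescent in situ, with single colorimetric stains alongside to establish each pattern. Fixed larvae keep for months, so the probes needn't be ready by Tuesday.

- Sequence both plasmids now to confirm the inserts and their orientation. Linearise, then transcribe antisense probes, making DIG versions of both and a fluorescein version of the more strongly expressed gene. Check them on a gel, and use gloves and RNase-free solutions.
- Raise the embryos at about 22°C and collect at one, two, three and four days to cover gastrula to planula, aiming for a few hundred per stage.
- Fix for about 90 seconds in 4% formaldehyde with 0.2% glutaraldehyde, then for an hour in cold formaldehyde alone. Wash and store in methanol at minus 20°C.
- Rehydrate, treat with proteinase K and refix. Try 10 µg/ml for 5, 10 and 20 minutes first, since overdigested larvae fall apart.
- Hybridise at about 1 ng/µl and 60 to 63°C for one or two nights, then wash stringently.
- Develop the singles with NBT/BCIP. For doubles, use peroxidase antibodies and tyramide one after the other, quenching between them.

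I'll want to see these controls:

- Sense probes and a no-probe sample will show the background.
- A probe with a known pattern will show that the procedure worked.
- Single-probe samples imaged in both channels will reveal bleed-through.
- A double with the second antibody omitted will test the quench, because leftover peroxidase creates false overlap.

Allow a week for staining. Take confocal stacks with DAPI of around 20 larvae per stage, and score shared regions and shared cells separately, using single optical sections because projections exaggerate overlap. If the fluorescence is too weak, we can order HCR probes.

Larvae are easily lost during washes, so practise on spares, letting them settle and removing liquid under the dissecting scope.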